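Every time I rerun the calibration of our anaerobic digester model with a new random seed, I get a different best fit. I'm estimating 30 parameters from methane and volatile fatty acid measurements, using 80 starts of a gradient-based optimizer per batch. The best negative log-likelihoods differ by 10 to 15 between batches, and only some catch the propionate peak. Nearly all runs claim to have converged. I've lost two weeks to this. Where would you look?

I'd look first at whether those runs really converged. The flag often means only that the steps became tiny, and in a stiff digester model that commonly happens because finite-difference gradients are swamped by integration error.

Pool your batches and plot the sorted final negative log-likelihoods. A smooth ramp suggests stalling, while flat steps of repeated values suggest real local optima. Then take the best ten, check their projected gradients, and restart them with integration and stopping tolerances a hundred times tighter. If they improve, or the gradient changes appreciably with the difference step, the trouble is numerical. This should take an afternoon.

In that case, use a stiff solver with relative tolerance around 1e-8, absolute tolerances scaled to each state (dissolved hydrogen is tiny, if you model it), and forward sensitivities if available. Otherwise, try central differences with steps around 1e-4 in log parameters. Fit on a log scale either way, restart the integrator at feed events, and smooth any hard switches in the inhibition terms.

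If the runs hold their values with small gradients, you have multiple optima, and 80 starts is too few for 30 parameters. Many random starts probably wash out a population or sour the reactor, where the fit barely responds to anything. Narrow the bounds to plausible ranges, screen a few thousand points with one simulation each, and optimize the best few hundred, along with perturbed copies of the fits that catch the propionate peak. If the best value still doesn't repeat, move to scatter search with local refinement, as in MEIGO or pyPESTO.

Methane and acids are also unlikely to determine all 30 parameters. That alone wouldn't give gaps of 10 to 15, but it makes stalling worse. Fix yields and insensitive parameters at literature values and fit the ten or so most influential, keeping propionate uptake and its inhibition free.

You can trust the search once independent seeds each reach the same best value several times, within about 0.1.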